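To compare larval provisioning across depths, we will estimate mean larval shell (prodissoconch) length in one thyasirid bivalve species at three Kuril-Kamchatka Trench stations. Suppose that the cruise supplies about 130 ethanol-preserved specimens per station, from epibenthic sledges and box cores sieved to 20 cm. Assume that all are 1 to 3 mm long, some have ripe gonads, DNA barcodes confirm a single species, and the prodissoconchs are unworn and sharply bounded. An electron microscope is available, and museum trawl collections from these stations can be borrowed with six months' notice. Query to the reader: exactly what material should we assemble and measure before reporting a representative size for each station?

A representative shell size normally requires sampling the whole growth series, because shells enlarge with age and collecting gear selects by size. The prodissoconch lacks the first property. It is complete by settlement and remains unchanged at the umbo, so an animal carries the same record at 1 mm as at 3 mm. Missing large individuals matters only if larval size predicts which animals become large.

Such a link could arise through differential survival or variation among year classes. However, ripe gonads show that the collection already includes adults, and the threefold length range is unlikely to represent only fresh settlers. Sledges collect surface dwellers, while cores taken to 20 cm should reach burrowers of this size. Museum trawls would add animals from other years, selected by coarser mesh and possibly more eroded, without recovering the larvae that died. The loan would therefore remove no evident bias.

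Mixed species and indistinct shell boundaries could each create a false depth trend, but the barcodes and preservation dispose of both. Tilt foreshortens a convex larval shell, which ordinary orientation under the microscope handles. The two valves of one animal are not independent, so each individual counts once.

Precision is also adequate. For an illustrative standard deviation of 10 µm, 50 individuals give a 95% confidence interval of about ±3 µm. Measuring all 130 would narrow this by only about 1 µm.

Use only the cruise material. Randomly select 50 specimens per station across the sledge and core samples, and measure maximum prodissoconch length on one valve each by calibrated electron microscopy, with the larval shell lying level. Report each station's mean, standard deviation, sample size and 95% confidence interval. These are very likely to represent the settled populations well.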